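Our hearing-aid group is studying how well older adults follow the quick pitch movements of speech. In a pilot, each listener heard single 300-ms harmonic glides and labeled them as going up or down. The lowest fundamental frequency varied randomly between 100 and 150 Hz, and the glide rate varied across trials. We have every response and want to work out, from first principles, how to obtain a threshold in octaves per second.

Begin with the sound. A glide with base B, rate r and duration T spans B to B × 2^(rT). Its mean height in octaves is h = log2(B) + rT/2, so height grows with both base and rate.

Listeners tend to call high sounds "up". As a simple model, let s(r) be the direction evidence, w the weight given to height, h0 a neutral height and Φ the cumulative normal. Then:

P(correct on rises) = Φ[s(r) + w(h − h0)]

P(correct on falls) = Φ[s(r) − w(h − h0)]

Randomizing B does not make w zero. A higher base helps rises and hurts falls, and wherever the height term grows faster than s(r), steeper falls are called "up" more often. Because this bias changes with the stimulus, no constant can absorb it. Look for both patterns in the pilot, keeping directions separate.

To cancel h, give the alternatives the same height. Draw one B per trial and build both directions over the identical range. Play a randomly chosen one, followed by its copy and its reversal in random order, 300 ms apart. Ask which of the last two was different. Height now favors neither answer, and little bias remains in practice. Vary levels by just ±3 dB so loudness does not become the oddity.

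After practice on steep glides, shuffle doubling rates with ten trials per rate and direction, then adjust to bracket each listener. Fit Weibull functions of log rate separately to rising and falling targets, weighted by trial count. Guessing implies a floor near half and inattention lowers the ceiling, so use Gaussian priors of 50 ± 10% and, for lapses, 0 ± 30%.

Convert fitted accuracies to d′ = Φ⁻¹(P_rising) + Φ⁻¹(P_falling). State this convention and report the rate at 0.77, about 65% correct, which stays clear of most plateaus. No crossing means unmeasurable.

These settings have limited support and are meant for implanted children, so inspect your adults' fits. The result measures discrimination, without proving that direction is perceived.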